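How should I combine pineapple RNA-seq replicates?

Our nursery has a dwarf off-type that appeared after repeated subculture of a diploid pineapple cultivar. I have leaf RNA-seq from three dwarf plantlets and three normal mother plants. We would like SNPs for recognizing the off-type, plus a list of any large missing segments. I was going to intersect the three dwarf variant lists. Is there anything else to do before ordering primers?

Use the intersection for your SNP markers, exclude variants found in related cultivars, and validate in independent plants. For large deletions, compare each plantlet with the parent on its own. Cultured plantlets can be chimeric or carry different deletions, so a single intact replicate can veto a deletion present in most of your stock. Merging reads also masks it.

Start with sites heterozygous in every mother plant, with depth above 10 and more than five reads per allele. Plot each dwarf's allele fractions along the chromosomes and look for losses across consecutive, well-covered genes. Compare the mother plants with each other to gauge noise. Accept partial losses too: in a diploid, the affected allele's fraction is roughly (1−f)/(2−f), where f is the proportion of cells with the deletion.

Keep regions seen in just one plantlet, since three plants say little about prevalence. Sequence a couple of sites per region in genomic DNA to rule out allele-specific expression, and confirm copy number by digital PCR. Then genotype dozens of plantlets and several organs per plant, alongside parental controls. Unexpressed or homozygous regions will remain invisible.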